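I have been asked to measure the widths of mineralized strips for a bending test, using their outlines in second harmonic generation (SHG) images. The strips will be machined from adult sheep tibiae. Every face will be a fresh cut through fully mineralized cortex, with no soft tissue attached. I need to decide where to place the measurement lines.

Could collagen reach farther than mineral here? That happens on healing surfaces, where deep osteoid produces SHG outside the mineralized bone and shifts its apparent boundary. It requires an unmineralized covering, though, and my faces will be bare cuts through fully mineralized cortex. Collagen and mineral will stop together, so a mineral map would add nothing to the width measurement.

I will calibrate the scale, avoid saturation and locate each edge where the signal falls toward background. Then I will measure perpendicularly between opposite SHG edges and report that width.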